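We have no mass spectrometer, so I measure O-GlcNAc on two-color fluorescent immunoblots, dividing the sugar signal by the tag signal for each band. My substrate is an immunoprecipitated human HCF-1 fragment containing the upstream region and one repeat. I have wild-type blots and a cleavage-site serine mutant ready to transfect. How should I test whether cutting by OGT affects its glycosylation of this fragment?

Make two more constructs first. In one, prevent OGT docking by turning repeat threonines 17, 19, 21 and 22 into alanines, with glutamate 10 untouched. In the other, remove the repeat. Check that cleavage disappears, then compare their sugar-to-tag ratios with wild-type precursor and product on replicate blots.

Your serine mutant can lose sugar because OGT probably lingers on its uncleavable repeat. That explanation remains an inference in cells, but the loss precedes detection, so blots are equally vulnerable. If only that mutant dims, you have a mutation artifact and no evidence that cutting helps glycosylation.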